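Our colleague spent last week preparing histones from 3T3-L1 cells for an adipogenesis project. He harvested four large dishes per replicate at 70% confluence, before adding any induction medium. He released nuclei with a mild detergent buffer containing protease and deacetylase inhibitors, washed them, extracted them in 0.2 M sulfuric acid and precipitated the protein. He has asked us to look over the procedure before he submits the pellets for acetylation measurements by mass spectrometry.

The one thing to query in a fat cell project is whether nuclei should have been isolated at all. In mature white adipocytes, a lipid droplet occupies nearly the whole cell. Preparing nuclei from them can sacrifice much of the histone while removing little cytoplasmic protein, so the better route is to homogenize intact cells in 0.33 M sulfuric acid and then float off the oil.

His cultures, however, were subconfluent and uninduced. At that stage, 3T3-L1 cells are essentially fibroblasts, with ample cytoplasm and very little stored lipid. Their nuclei are easy to recover, and washing them removes ribosomal and other basic proteins that would otherwise dissolve along with the histones. The conventional preparation was the right choice, and there is no reason to repeat it.

He should rinse the pellets with cold acetone, let them dry, dissolve them in water and measure the protein. A few micrograms on a 15% gel will serve as the routine check for intact core histone bands. If those are present, the samples can go to the facility.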